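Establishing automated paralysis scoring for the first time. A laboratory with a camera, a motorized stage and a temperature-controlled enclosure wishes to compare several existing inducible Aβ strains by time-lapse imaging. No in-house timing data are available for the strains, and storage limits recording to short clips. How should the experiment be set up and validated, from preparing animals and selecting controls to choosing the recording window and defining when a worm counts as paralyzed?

Run a hand-scored pilot first, because strains can differ by hours and a borrowed window may miss onset.

1. Grow animals from a two-hour egg lay at 16°C, then shift L3s to 25°C, checking temperature at the agar.
2. Use three plates of 30 to 50 per strain in randomized positions, on three separate days.
3. Compare each strain with a wild-type Aβ reference sharing its marker and smg-1 background, since rol-6 rollers tend to paralyze later than gut GFP strains and can look falsely protected. Also include unshifted animals and marker-matched controls without Aβ (CL802 for CL4176).
4. Pilot every two hours from 12 hours until paralysis plateaus. Then record 30-second clips hourly, bracketing all strains by three hours.
5. Define paralysis as no body movement after a standard tap in two consecutive clips, ignoring head movement. Measure posture change, since rollers travel little, and set the noise threshold using killed worms.
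6. Validate each strain against blind manual scoring, aiming for medians within an hour.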